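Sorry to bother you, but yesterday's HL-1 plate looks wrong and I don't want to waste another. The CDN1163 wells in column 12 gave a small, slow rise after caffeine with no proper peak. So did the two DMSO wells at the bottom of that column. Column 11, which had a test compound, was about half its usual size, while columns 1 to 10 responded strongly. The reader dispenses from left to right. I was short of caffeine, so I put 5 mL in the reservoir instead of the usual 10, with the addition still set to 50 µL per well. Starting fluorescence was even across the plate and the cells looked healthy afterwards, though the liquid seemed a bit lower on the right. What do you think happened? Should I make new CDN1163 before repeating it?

It sounds as though the caffeine ran out, and I wouldn't make new CDN1163. The DMSO wells in column 12 failed too, and the response faded in dispensing order. A full 96-well plate at 50 µL per well takes 4.8 mL, leaving only 200 µL for priming and the reservoir's dead volume. Column 11 probably got a partial dose and column 12 mostly air, which also explains the lower liquid level.

For the repeat:

1. If you still have the plate, compare the volumes in columns 10, 11 and 12 with a pipette. A shortfall approaching 50 µL in column 12 would confirm a missed addition. Use column 1 to allow for edge evaporation.
2. Go back to 10 mL of caffeine at the usual concentration. If you're still short, run fewer wells rather than diluting it. Make sure any fresh caffeine is fully dissolved and at assay temperature, since concentrated solutions can crystallize in the cold.
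3. Before using cells, run the same protocol with 10 mL of buffer into an empty plate. If it fills evenly, go ahead. If the last columns are still low, check that the reservoir sits level, the aspiration height is right and there is no air in the tips or lines.
4. Spread the DMSO and CDN1163 wells across early, middle and late columns, so one dispensing problem can't take out your controls.

Exclude columns 11 and 12 from yesterday's data and retest the column 11 compound, since its smaller response isn't evidence of inhibition. Columns 1 to 10 should still be usable if they include their own DMSO controls. Those are the better reference for normalizing anyway, since CDN1163 can slow calcium clearance in this assay, which may inflate its peak.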